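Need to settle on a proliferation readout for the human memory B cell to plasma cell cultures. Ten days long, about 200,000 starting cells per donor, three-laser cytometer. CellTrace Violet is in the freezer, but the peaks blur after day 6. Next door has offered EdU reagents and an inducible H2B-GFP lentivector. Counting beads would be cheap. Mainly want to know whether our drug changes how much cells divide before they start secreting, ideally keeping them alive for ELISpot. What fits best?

Stay with CellTrace Violet, since it reports division history in live, sortable cells, and secretion usually starts before your peaks blur.

- Label at about 2 to 5 µM in protein-free PBS, mixing immediately for tight peaks.
- Split each donor between drug and vehicle, at roughly 20,000 cells per well. On days 4, 5 and 6, measure the CD27-high, CD38-high fraction per division, with viability dye and counting beads.
- On day 5 or 6, sort early, middle and late divisions for ELISpot, plating about 100 and 500 cells per well.
- Keep day 10 for bead counts and total secretors.

EdU detection requires fixation, so reserve it for checking late cycling in a spare well. H2B-GFP needs difficult transduction and also dilutes out, making it worthwhile only if late divisions prove crucial. Plasma cell differentiation may itself dim a histone label, mimicking extra divisions. That's uncertain in human cells, so before relying on it, compare GFP in CD38-high and CD38-low cells within one CellTrace peak.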